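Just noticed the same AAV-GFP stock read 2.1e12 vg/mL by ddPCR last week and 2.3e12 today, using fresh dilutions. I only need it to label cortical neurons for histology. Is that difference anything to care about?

No, those readings agree. They differ by about 9%, which is normal for ddPCR with fresh dilutions on different days, and variation between injections will affect your labeling far more. Call the stock 2.2e12 vg/mL and go ahead without retitering.

Use your usual dose if you have one. Otherwise, 100 to 300 nL per site, undiluted and delivered at about 50 nL per minute, is a reasonable start for dense labeling in mouse cortex. Leave the pipette in place for five to ten minutes to limit backflow, and allow about three weeks for expression before perfusing.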